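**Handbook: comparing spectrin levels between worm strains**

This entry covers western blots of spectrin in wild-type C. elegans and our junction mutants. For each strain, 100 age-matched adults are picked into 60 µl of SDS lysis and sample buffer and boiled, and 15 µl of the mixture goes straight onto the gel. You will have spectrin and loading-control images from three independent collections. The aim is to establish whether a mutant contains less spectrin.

Most people would simply compare normalized bands, and here that is correct. The comparison can mislead when detergent-free homogenates are cleared, because strains may lose different shares of spectrin to the pellet. These worms are boiled and loaded whole, so the lanes represent totals.

1. Use unsaturated exposures and subtract background, so that signal tracks amount.
2. Divide spectrin by the loading control to correct for uneven loading.
3. Calculate mutant over wild type for each collection, since collections are the independent replicates.
4. Report the ratio and its uncertainty as relative abundance.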